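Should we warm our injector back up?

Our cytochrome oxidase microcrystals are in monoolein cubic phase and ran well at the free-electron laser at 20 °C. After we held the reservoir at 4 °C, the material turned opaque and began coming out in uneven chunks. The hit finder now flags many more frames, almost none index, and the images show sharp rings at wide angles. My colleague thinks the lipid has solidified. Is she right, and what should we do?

Sharp wide-angle rings from monoolein at 4 °C point to crystallized lipid, so your colleague is right. Monoolein can crystallize below about 17 °C, and fluid chains would give a diffuse band near 4.6 Å.

More hits with a lower indexed share can be good news when a cooled lipid stays cubic. In that case, a stiffer, fatter stream heaps up under the pulses and presents extra protein crystals, which increases total indexed frames despite overlaps. Your rings rule out that reading. The additional hits are probably lipid diffraction triggering the peak finder.

Follow the usual remedy. Return the injector to 20 °C and load fresh sample. Confirm that the material is clear, the rings are gone and indexed frames per collected frame are back to their earlier level. Leave the affected runs out of the merge. You can rewarm the chilled portion, but test its diffraction before relying on it, because the phase change may have harmed the crystals. If you need cold data, choose a host lipid verified to stay cubic at your working temperature.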